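Set laser power at the temperature you will use

In at least some mouse glioma and melanoma cultures, laser power that spares viability at room temperature harms cells at 37 °C, even without nanoparticles. This happens in multiwell plates irradiated from below with a continuous 808 nm laser for 10 minutes. At room temperature, up to 4.5 W causes no clear loss of viability at 24 hours compared with unirradiated cells, although wells can look sparser at that power. At 37 °C, viability falls at about 1.5–2 W and above, depending on the line.

It is tempting to choose a power for photothermal treatment on the bench and carry it over to 37 °C. That risks crediting your particles with killing done by the laser alone. A small temperature rise on the bench is no assurance of safety: a probe in particle-free medium at room temperature shows a rise of only about 2 °C at 4.5 W, yet a third of that power harms the more sensitive cells at 37 °C.

The cause is unproven. The warmer start may let laser heating reach damaging temperatures, or the equipment holding the plate at 37 °C may absorb the beam or retain heat.

Either way, titrate each line again without particles in your final 37 °C setup. For a similar laser and 96-well plates, test 0.5–2.5 W for 10 minutes and read viability at 24 hours against unirradiated wells held the same way. Work below the first decline in the most sensitive line. Here the working power is 1 W, and the margin is narrow, since 1.5 W already harms the glioma cells. At 37 °C, 1 W is enough to kill nearly all cells of both types after they are incubated with 2 µg/mL gold nanorods for 24 hours and then washed.

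By default, treat the room-temperature power as harmful at 37 °C. If you want to keep it, check it first by comparing particle-free wells given the full exposure at 37 °C with matched unirradiated wells, reading viability and cell number at 24 hours. If they match on both, confirm the result and keep the power. If either falls, titrate again, trying about a tenth of the old power as the lowest setting.

Whether the shift extends to other cells, heaters, beams or wavelengths is unproven, so allow for it there and do not borrow these wattages. Choose a power that spares particle-free cells in your own warm setup, and keep a laser-only control in every treatment experiment.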